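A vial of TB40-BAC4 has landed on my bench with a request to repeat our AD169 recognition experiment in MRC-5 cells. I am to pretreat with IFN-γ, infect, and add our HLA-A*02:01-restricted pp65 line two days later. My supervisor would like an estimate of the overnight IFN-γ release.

I'll tell her it could be no higher than in uninfected wells, pretreatment notwithstanding. Losing US2, US3 and US6 still leaves US11, which AD169 probably outruns through sheer pp65 abundance. Our old numbers therefore offer no forecast.

I'll read the test wells undiluted beside uninfected, peptide-pulsed and AD169 targets, and stain for IE-1. Reports conflict, and engineered T cells kept with targets from infection can respond, so I'll check our system by altering addition time, multiplicity and effectors one by one.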